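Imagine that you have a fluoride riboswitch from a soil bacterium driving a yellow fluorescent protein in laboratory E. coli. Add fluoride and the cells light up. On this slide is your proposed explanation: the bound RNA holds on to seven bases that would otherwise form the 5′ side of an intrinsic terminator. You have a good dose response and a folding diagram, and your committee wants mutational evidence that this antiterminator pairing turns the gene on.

Give every mutant you make a companion construct that tests its terminator alone. Delete the aptamer, including the upstream strand of the antiterminator, so that nothing competes with the hairpin. Do the same for the wild type.

Why double the cloning? Your instinct will be to take all seven shared bases and trade each with its partner across the terminator stem. The hairpin still pairs, its GC content is the same, and its U-tract is untouched, so you expect dark cells. Yet as few as four such flips at the loop end can let polymerase through, and your cells may glow. We don't know why, and a favorable folding energy won't protect you. Nor will a U-tract mutant explain the glow.

So list the terminator pairs whose 5′ bases also belong to the antiterminator. Starting nearest the loop, flip one, then two, then three, and keep going. Make a second series from the other end, which may be more forgiving. Skip nothing, because your window could be only two or three flips.

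Grow the full switches with and without fluoride, and measure the companions beside them. Subtract cellular background from each companion's fluorescence, then divide by the background-subtracted signal of a matched reporter with no terminator. That is readthrough. Keep the mutants that stay near wild type, considering both your replicate variation and the size of the fluoride response. Trust this over my numbers, which rest on just one terminator.

Now read the results in pairs. A switch that is always dark, with a sound terminator, supports your model. A bright switch with a leaky terminator tells you that you damaged the hairpin. A bright switch with a sound terminator suggests an unplanned fold involving upstream RNA. Show your committee the smallest mutants that lock off, and check that both series agree. If there is no window, mutate the antiterminator's upstream strand wherever the aptamer allows.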